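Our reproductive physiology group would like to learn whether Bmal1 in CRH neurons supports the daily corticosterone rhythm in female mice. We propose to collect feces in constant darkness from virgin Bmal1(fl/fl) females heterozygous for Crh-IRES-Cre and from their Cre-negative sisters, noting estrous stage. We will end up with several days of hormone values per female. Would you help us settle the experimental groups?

A conditional mutant's hormone profile reflects gene loss only where Cre has actually removed the gene. In C57BL/6JN floxed males, one Crh-IRES-Cre copy leaves BMAL1 in paraventricular CRH neurons, while two remove it and weaken the corticosterone rhythm in darkness. This isn't established in females, and results differ between labs, so a normal profile in your heterozygotes would be uninterpretable without staining.

Before enlarging the colony, genotype both Crh alleles and co-stain CRH and BMAL1 in floxed females with zero, one and two Cre copies. Colchicine in the lateral ventricles (1 µl per side at 1 µg/µl), 24 hours before perfusion, reveals CRH cell bodies. Perfuse at a single circadian time, count CRH neurons retaining BMAL1, and confirm that neighboring cells and the suprachiasmatic nucleus stay positive.

Keep your proposed groups if one copy deletes well. If only two do, compare homozygous knockouts with enough unfloxed Crh(Cre/Cre) females to judge the knock-in's own effects, using individual amplitudes and peak times. If neither dose deletes, or those controls are abnormal, choose another deletion strategy.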